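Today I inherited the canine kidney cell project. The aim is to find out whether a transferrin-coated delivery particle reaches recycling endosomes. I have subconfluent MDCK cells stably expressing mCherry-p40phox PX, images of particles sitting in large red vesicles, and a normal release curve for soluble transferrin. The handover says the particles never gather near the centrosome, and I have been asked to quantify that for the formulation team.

Before I blame the particles, I need to know that their destination exists. The PX domain binds up PI3P and can scatter Rab11a just as Vps34 inhibition does. That normal curve cannot reassure me, since transferrin apparently can exit directly from early endosomes. Keeping only the faintest cells would not settle it either.

I'll give soluble transferrin for 45 minutes to this line, parental cells, and cells expressing mCherry alone or PX(R57Q). Then I'll stain Rab11a and γ-tubulin and take full stacks, including the space under the nucleus. I want the fraction of background-corrected Rab11a near the centrosome and the three-dimensional Manders overlap of transferrin with Rab11a, each plotted against red intensity. If only the binding probe removes the cluster, these images cannot tell me where the particles normally go. I would then repeat the uptake in parental cells, staining EEA1 and Rab11a after fixation.

The probe evidence comes from mouse fibroblasts after about two days of expression. I can't assume it holds for stable canine cells or particles, so my controls must decide.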